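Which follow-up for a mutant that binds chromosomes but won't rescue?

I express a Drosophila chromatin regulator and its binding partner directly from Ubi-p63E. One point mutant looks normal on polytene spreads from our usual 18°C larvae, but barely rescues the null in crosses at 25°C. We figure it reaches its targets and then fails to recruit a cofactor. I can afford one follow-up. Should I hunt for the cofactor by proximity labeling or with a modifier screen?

Best answer: Before paying for either, make spreads from mutant and control larvae raised at 25°C with equal copy numbers. You haven't yet shown that the mutant binds under the conditions where it fails.

Your cool-reared larvae may contain extra protein, enough to make a weak binder look normal. GAL4/UAS habits suggest the reverse, but Ubi-p63E can give higher levels at 18°C. The precedent is narrow, just MSL1 with MSL2 at 86Fb, so check your own flies. A co-expressed partner could add to the rise by stabilizing your protein.

Blot salivary glands of matching sex and stage from both temperatures, beside wild type and a twofold dilution series. Probe for both proteins. Divide the loading-normalized signal at 18°C by that at 25°C to get R. An interval for log R above zero across independent rearings supports a higher dose, while R near one argues against it.

If binding fails at 25°C, pursue targeting or protein stability. If it holds, your cofactor idea is worth testing, and proximity labeling addresses recruitment more directly.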